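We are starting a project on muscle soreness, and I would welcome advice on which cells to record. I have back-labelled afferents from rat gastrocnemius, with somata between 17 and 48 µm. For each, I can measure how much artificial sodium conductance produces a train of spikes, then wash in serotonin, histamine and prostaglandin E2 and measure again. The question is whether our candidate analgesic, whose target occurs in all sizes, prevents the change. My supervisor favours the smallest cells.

Record the afferents larger than 30 µm that fire transiently at rest. Expect mediators to remove nearly half their conductance requirement, whereas small nociceptors begin so near repetitive firing that even complete protection would probably go unnoticed. Those expectations come from few cells, so run a pilot without drug. In each condition, determine rheobase afresh as you add conductance, and take the lowest nS/pF yielding over three spikes at rheobase. Subtract the mediator value from baseline and compare groups, accounting for starting values. Zero is a valid result, which rules out log ratios.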